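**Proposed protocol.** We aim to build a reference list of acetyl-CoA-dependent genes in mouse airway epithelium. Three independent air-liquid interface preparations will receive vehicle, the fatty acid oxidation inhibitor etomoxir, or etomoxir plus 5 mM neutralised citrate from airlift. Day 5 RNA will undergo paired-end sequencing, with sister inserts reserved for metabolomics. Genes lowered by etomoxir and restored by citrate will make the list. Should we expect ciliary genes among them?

**Reviewer's comments.** Membership depends on reversal by a second treatment, which has biological effects of its own. Any filter of that kind loses the responses that the second treatment independently suppresses.

Ciliary and goblet genes could be lost in just this way, even if they need acetyl-CoA and citrate delivers it. At 5 mM, either citrate or acetate can keep these cultures from differentiating, and neutralising does not prevent it. Feedback inhibition of fatty acid oxidation is plausible but unproven. Support is limited and laboratories disagree, so establish what your cells do.

1. Include citrate without etomoxir and a day 0 sample, keeping sodium and pH equal.
2. Check ciliated and goblet markers by qPCR before paying for sequencing or metabolomics. If citrate depresses them as far as etomoxir does, their absence from the list would mean nothing.
3. In that event, look for a dose that permits differentiation, and only afterwards confirm that it replenishes acetyl-CoA.
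4. Seek separate evidence by inhibiting SLC25A1 and ATP citrate lyase individually, cutting cytosolic supply. Score cilia around day 10.
5. Such blockade reduces ciliation in some hands only. Treat a null as provisional until histone acetylation confirms depletion and you have tried knockdown or BMS-303141.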